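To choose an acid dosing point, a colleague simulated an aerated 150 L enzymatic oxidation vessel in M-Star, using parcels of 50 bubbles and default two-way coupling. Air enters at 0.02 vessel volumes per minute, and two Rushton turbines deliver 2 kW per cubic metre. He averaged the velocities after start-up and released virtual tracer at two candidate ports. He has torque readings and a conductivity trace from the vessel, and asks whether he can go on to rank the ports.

His approach is suitable. Grouping bubbles causes large velocity errors when buoyancy drives the liquid, as in an airlift, because square-root force scaling passes on only part of each parcel's push. In this vessel the turbines drive the flow. So little air supplies only a few watts per cubic metre, against two thousand from the shaft, and the reduced bubble force has little bearing on bulk blending. He can keep his settings and finish with the ordinary stirred-tank checks.

He should first compare simulated and measured torque, and confirm that a finer grid leaves the main flow essentially unchanged. He should then reproduce the conductivity test, with the same injection and probe positions.

For each candidate port, he should record when tracer at all monitoring points enters and stays within 5% of its final concentration. Repeating the release at several starting times will show the scatter due to turbulence. He can choose the faster port if the difference exceeds that scatter, and the more convenient one otherwise.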